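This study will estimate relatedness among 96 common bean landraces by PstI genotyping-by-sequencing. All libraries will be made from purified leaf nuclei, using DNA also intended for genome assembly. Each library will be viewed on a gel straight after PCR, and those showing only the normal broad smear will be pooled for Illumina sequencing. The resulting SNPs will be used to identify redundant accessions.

Library preparation will follow the existing protocol. When common bean PstI libraries are made from total leaf DNA, mitochondrial template can produce a dominant band near 90 bp that is easily taken for dimer. Purified nuclear DNA does not give that product. Our material comes from purified nuclei, and the libraries entering the pool will have amplified normally with no short band before any size selection. An extra organelle depletion or a new PCR program would therefore have nothing to correct.

Reads will be demultiplexed, trimmed of adapters and poor bases, and aligned to the common bean reference genome. We will call SNPs jointly across accessions, then filter on depth, genotype quality and missingness. For each pair of accessions, identity by state will be calculated as the proportion of alleles shared at loci called in both. Principal components will summarize the broader structure, and nearly identical pairs will be compared with their collection records.

Extraction, amplification and cleanup will proceed unchanged.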